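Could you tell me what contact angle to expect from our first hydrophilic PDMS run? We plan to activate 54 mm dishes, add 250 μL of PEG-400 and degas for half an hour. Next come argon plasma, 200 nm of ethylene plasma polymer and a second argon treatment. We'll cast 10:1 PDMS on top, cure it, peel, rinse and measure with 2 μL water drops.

The part I'd examine is what holds the surface film up when you pour onto it. Plasma reaches only the top of a liquid, so the amount below is easy to overlook. But the film crumples as it forms, and it probably needs its low points on solid ground to avoid breaking and sinking.

Your skin will dip about 20–50 μm, while 250 μL in that dish stands about 110 μm deep. Expect roughly 115°, just like untreated silicone. It would look like a plasma fault, and you could lose days adjusting the power.

For angles of 0–20°, the PEG must be only 20–30 μm deep, and transfer fails above about 50 μm. Weigh the activated dish, cover its floor with about 2.3 g of PEG, and prop it mouth downward at about 35° under vacuum for 60 minutes. This also replaces your degassing step. Weigh it again, looking for 50–78 mg of liquid, and drain further if there is more. After the plasma, the whole surface should be matte. If it is clear or cloudy only in places, give the next dish longer to drain before you touch the reactor settings.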